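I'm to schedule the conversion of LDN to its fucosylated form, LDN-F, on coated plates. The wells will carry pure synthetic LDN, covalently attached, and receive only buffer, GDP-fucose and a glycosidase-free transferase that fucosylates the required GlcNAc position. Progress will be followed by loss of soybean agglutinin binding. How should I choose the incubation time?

I'd be crediting all the lost signal to one product, which overcounts if anything else contributes. Crosslinking experiments suffer this when free protein travels with RNA-bound protein and the whole enrichment gets called binding.

Here the extra contributor would have to be chains lacking GalNAc, the lectin's target. In plants, hybrid FucT9a yields plenty of these as fucosylated terminal GlcNAc, whereas FucTD and FucTE give mostly LDN-F. All three suppress binding, so leaf products need direct analysis.

But every chain of mine starts with GalNAc, and nothing in the well can remove it. Loss therefore means masking. I'll run an ordinary time course and take the earliest time at which binding settles at background.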